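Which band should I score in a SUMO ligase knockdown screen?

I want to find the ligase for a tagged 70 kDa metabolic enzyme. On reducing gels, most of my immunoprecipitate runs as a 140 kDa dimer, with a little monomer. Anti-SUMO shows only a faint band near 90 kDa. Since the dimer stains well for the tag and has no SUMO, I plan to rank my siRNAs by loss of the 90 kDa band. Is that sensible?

Convert the dimer to monomers before scoring anything. An assembly that withstands SDS can conceal SUMO even on the membrane, while its tag stays visible. Your faint band might represent only part of the modified enzyme, and an siRNA that merely favors dimerization could look like a ligase hit.

1. Immunoprecipitate from control cells with NEM present to protect SUMO. Split the washed beads equally.
2. Prepare one share as you do now. This is your reference.
3. Give the rest prolonged incubation in reducing 2× SDS loading buffer: 125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue. This is the step that matters most. Try 5, 15, 30 and 60 minutes at 95°C, treating these as starting guesses. If the enzyme fragments or aggregates, go cooler and longer.
4. Blot for the tag and select the gentlest condition that converts nearly all the dimer. The monomer has to grow stronger, because a vanishing dimer alone could mean lost protein.
5. Run that sample next to the reference and probe for tag and SUMO. Each SUMO adds roughly 15–20 kDa, so look for coinciding signals at 85–90 kDa and above.
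6. Look for a gain over the reference, since you already have some modified monomer. If that background becomes abundant, isolate the dimer before dissociating it.
7. Verify the band with a SUMO protease or an acceptor-site mutant, bearing in mind that the mutant might not dimerize. A negative counts only if dissociation worked and a SUMO-positive control showed up.

The evidence for this effect is thin and qualitative, so your enzyme may not show it. If the signal does rise, dissociate every screen sample, verify conversion in each, and compare SUMO signal relative to recovered enzyme. That ranks your candidates, although it will not tell you what percentage of subunits is modified.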